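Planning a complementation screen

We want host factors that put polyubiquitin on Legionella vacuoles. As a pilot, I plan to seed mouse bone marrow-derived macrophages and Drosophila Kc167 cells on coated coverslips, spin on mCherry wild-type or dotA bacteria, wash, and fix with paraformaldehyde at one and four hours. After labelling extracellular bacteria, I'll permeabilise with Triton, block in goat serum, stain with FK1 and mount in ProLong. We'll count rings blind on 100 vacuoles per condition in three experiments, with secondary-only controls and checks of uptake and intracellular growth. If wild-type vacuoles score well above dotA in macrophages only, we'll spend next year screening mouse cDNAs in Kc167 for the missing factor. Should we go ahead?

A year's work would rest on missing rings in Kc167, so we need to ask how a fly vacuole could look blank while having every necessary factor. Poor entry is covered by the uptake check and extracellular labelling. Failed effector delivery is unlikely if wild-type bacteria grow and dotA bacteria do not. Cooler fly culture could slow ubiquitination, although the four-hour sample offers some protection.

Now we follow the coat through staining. Fixation should hold it in place, but what makes it visible as a ring? FK1 binds polyubiquitin throughout the cell, so the rim must outshine the neighbouring cytosol. If Kc167 cytosol is much brighter than macrophage cytosol, an identical coat could disappear into it. Secondary-only controls would miss this real FK1 signal, and wild-type and dotA vacuoles would both look blank. Evidence for masking in Kc167 is thin, and labs differ over it in other cells, but it is cheap to check before spending a year.

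I would run the intact-cell pilot and compare rim and cytosolic FK1 intensity in both hosts at identical, unsaturated settings, asking whether a macrophage-strength ring would show in Kc167. If it would not, we should gently break both cell types without detergent, with a deubiquitinase inhibitor present, and stain vacuoles from the postnuclear supernatant, scoring 100 membrane-bound vacuoles per replicate against dotA. The screen goes ahead only if the difference persists where rings could be seen.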